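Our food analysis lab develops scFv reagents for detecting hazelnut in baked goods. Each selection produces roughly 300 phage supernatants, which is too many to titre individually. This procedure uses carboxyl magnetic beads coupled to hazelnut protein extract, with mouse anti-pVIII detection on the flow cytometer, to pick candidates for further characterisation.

1. Verify the coating with an antibody against a known hazelnut protein, because poor coupling would hide binders.
2. Stain a dilution series of phage displaying no scFv, covering 10^8 to 10^10/mL, both with and without washing before the primary. Include a known binder if possible to detect signal loss. The order below is unproven for food extracts, so use it if its background is flatter and less variable.
3. Combine 40 µL of beads (about 200 ng protein) and 100 µL of supernatant overnight at 4°C so that phage can attach.
4. **Pipette anti-pVIII into the unwashed mixture to 1 µg/mL**, and shake for an hour at room temperature. This step matters most. With the customary early wash, nonspecific staining can climb with titre and mimic binding. Suspended phage are thought to prevent this by taking up spare antibody, so repeat step 2 before using more antibody.
5. Pellet and wash once in PBS to remove those phage, then stain with fluorescent secondary at about 4 µg/mL.
6. Divide each geometric mean by the average control value. Retest clones scoring two or more independently, since brightness alone does not establish specificity.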